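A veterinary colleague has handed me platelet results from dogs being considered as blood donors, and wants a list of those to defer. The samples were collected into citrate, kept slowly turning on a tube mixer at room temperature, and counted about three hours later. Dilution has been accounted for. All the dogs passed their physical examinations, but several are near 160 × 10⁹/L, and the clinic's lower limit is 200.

I can't reject these dogs yet. In human citrated blood, gentle rotation causes clumping that doubles the three-hour loss to roughly 30%, beyond the 10–20% I'd ordinarily allow. Borrowing that figure gives 160 / 0.70, or about 230, so they may well be normal. It may not transfer to dogs, so I'll compare rotated and stationary tubes against their own fresh counts. Donor decisions will rest on promptly counted EDTA redraws. In people, EDTA withstands mixing, whereas magnesium sulfate is steady only at rest and drops about as far as citrate when turned.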